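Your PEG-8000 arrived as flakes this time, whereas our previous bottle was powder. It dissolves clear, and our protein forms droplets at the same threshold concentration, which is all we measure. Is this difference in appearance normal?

Yes, that's normal. PEG-8000 is sold as both flakes and powder, and the difference comes from how the solid is finished during manufacture. A clear solution and an unchanged droplet threshold show that it is behaving as you need, so carry on using it at the same weight concentration. The flakes may just take a little longer to dissolve.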